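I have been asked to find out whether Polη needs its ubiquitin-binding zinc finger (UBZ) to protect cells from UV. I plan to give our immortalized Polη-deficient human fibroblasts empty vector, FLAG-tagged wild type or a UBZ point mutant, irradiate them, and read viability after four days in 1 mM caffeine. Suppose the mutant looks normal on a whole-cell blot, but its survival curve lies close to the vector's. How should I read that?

A survival curve reflects everything a substitution does to the protein, intended or otherwise. In these cells, ectopic UBZ point mutants can accumulate poorly on chromatin and rescue much worse than a nuclear-targeted truncation with no UBZ at all. My three lines could therefore hide substantial UBZ-independent rescue.

Above all, I need to add residues 1–511 with a C-terminal nuclear localization signal, matching expression and localization signals across constructs. That cut also removes the PCNA-binding motif PIP2, so I need a full-length PIP2 mutant too.

My whole-cell blot says nothing about chromatin. I'll harvest 3 hours after 15 J/m² UVC, extract with 0.5% NP-40 and 150 mM KCl, digest the pellet with 2.5 U micrococcal nuclease for 10 minutes at room temperature, and blot what is released.

I mustn't treat the truncation as the truth. The substitution might have a side effect, or shortening the protein might bypass a real need for ubiquitin binding.

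If both fail and the truncation retains polymerase activity, I'll call the domain probably needed. If only the truncation rescues, I'll report a construct-dependent requirement and try a UBZ-only deletion.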